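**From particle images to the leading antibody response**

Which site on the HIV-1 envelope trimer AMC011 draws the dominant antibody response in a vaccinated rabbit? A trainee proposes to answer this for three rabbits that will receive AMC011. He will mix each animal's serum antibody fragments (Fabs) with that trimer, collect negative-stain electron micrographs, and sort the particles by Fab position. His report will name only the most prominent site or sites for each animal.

Start with how a map forms. Each imaged trimer carries the Fabs that bound it and stayed attached through purification. If a fraction p of N particles carries a Fab at a given site, about N × p particles contribute to that feature. Sites that are heavily occupied therefore give well-populated classes and clear density.

Next consider what gets left out. In AMC011-immunized rabbits, maps on AMC011 miss some responses to the gp41 subunit that the related trimer AMC009 reveals. A full inventory, or a claim that a site went untargeted, consequently needs both probes. Perhaps those antibodies are too scarce to resolve beside the dominant ones, or perhaps faint signals vary between preparations.

Under either explanation, the missing responses are minor features on the vaccine trimer. The trainee wants only the dominant responses to that very protein, so recovering minor ones would leave his answer unchanged.

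The ordinary procedure follows. He should incubate 15 µg of AMC011 overnight with 1 mg of each rabbit's Fab, isolate the complexes by size-exclusion chromatography, image them, and report the most prominent sites from that single probe.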